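Peel off a medicated patch, and its silicone adhesive may stay on the skin. I read that this happens when the silicone is cured separately and pressed onto the acrylic drug layer, which it probably grips only lightly. A bond can survive assembly and still fail at the first real pull.

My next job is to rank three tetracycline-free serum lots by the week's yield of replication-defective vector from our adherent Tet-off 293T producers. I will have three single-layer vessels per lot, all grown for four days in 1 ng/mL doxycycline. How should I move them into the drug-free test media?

Here is another weak bond about to be loaded. The cells are my silicone, the plastic is my acrylic, and every liquid exchange tugs at them. Rinsing these producers tends to lower and scatter cumulative yield, probably by loosening them, so I could end up ranking my own handling and rejecting good serum.

The patch is fixed by curing the silicone in place, but extra anchoring with poly-L-lysine doesn't help here. Fortunately, dilution is enough to induce at this dose.

I will use no rinse. Each vessel gets a gentle drain and an immediate, slow refill with warm test medium at 0.2 mL/cm². After discarding and replacing that at 24 hours, I will harvest daily from 48 hours and rank the lots by summed titer times volume per growth area.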